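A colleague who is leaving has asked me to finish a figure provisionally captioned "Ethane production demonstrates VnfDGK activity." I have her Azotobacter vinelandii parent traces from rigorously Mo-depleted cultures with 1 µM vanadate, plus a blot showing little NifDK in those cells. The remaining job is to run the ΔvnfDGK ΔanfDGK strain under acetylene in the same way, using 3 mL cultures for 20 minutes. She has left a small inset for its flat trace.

I cannot count on that trace being flat. Her blot describes the parent, whereas the deletion strain can accumulate abundant NifDK. With its vanadium cofactor genes still present, it plausibly puts FeV-co into that protein. I should expect similar ethylene output and the same ethane fraction, around 0.6%. That would undo the caption, because the ethane would be coming from cells without VnfDGK.

I will run both strains on the same calibration and plot them on equal axes, alongside cell-free blanks, Mo-replete cultures and a ΔnifDK strain. To assign proteins, I will confirm the deletions by PCR and blot each strain for NifDK, VnfK and VnfG.

I also want cellular Mo by ICP-MS. At roughly 0.2 nmol ethylene/min per pmol, anything below 0.7 pmol per mL at OD600 1 supports under 0.14 nmol/min/mL, less than a tenth of the expected rate.

For now, the caption will simply describe the gases measured. FeV-co insertion is only an inference until someone runs vanadium-free cultures and analyses purified NifDK, and matching traces would not demonstrate matching N2 fixation.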